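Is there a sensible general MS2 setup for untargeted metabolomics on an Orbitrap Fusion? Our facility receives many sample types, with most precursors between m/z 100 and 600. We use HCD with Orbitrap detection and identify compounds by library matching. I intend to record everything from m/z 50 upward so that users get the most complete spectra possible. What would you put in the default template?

Put a fixed first mass of m/z 85 in the template. Extending the scan downward costs you signal at the top, because on this instrument the useful upper limit is approximately the first mass multiplied by five. Thus 50 gives about 250, 85 gives 425, and 100 gives 500. These are not sharp cutoffs, but starting at 50, although fine on a Q Exactive, weakens the large fragments that heavier metabolites need for matching.

For users who need fragments below 85, offer an additional scan or injection from 50, limited to precursors below about 250. Very large compounds may need their own higher start.

The supporting evidence is thin and labs disagree, so try it locally before saving the template. Acquire small, medium and large standards at 50, 70, 85 and 100, holding energy and ion filling steady. Choose the lowest setting that maintains the absolute intensity of the heavy ions you need, and only then tune collision energy. Do not assume the ratio carries over to MS1, ion trap detection or newer Tribrids.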